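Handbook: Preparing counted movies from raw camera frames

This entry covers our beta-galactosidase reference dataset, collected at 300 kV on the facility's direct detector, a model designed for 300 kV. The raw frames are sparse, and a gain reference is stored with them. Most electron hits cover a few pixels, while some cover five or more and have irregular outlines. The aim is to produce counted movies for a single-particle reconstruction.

Use ordinary centroid counting for these data. Centroids become a real liability when a sensor built for 300 kV is run at 120–200 kV. Large events are then more common, and their weak outlying charge pulls the centroid from the entry point, so it pays to share their counts evenly over their pixels. This dataset was recorded at the design voltage, where large events are a small minority and special treatment brings little benefit.

1. Apply the gain reference to every raw frame. Differences in pixel sensitivity would otherwise bias both the detection of hits and their positions.
2. Threshold the frames above the readout noise. Too low a setting counts noise as electrons, while too high a setting loses real ones.
3. Group connected pixels into events, and confirm that the events rarely touch. Two merged hits would be counted as one.
4. Compute each event's intensity-weighted centroid as x = Σ(I × x)/ΣI, and likewise for y, where I is the pixel intensity and the sums run over the event. This gives a position finer than one pixel.
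5. Add one count at that position, whatever the event's size or brightness. Deposited charge varies randomly between electrons, so equal weighting removes a source of noise. Do not spread every event across its footprint, because that blurs well-located electrons and does worse than centroids at this voltage.
6. Sum the counted frames into movie fractions, keeping them short enough to follow beam-induced motion. Record the dose per fraction for later dose weighting.
7. Run motion correction, contrast transfer function estimation, particle picking and refinement as usual. Judge the map by the Fourier shell correlation between independently refined half-maps, which shows how much of its detail is reproducible.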